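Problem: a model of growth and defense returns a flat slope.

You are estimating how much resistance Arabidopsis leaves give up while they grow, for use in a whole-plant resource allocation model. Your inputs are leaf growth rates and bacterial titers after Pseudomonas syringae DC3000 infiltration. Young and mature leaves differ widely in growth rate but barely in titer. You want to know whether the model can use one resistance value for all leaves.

**Possible cause:** The titers may understate variation in resistance. DC3000 produces coronatine, which probably evens out the ages by inhibiting salicylic acid defenses. A strain lacking coronatine can reach higher numbers in young leaves even where wild-type titers match.

**Remedy:** Measure both strains before merging parameters. Syringe-infiltrate an existing coronatine-deficient mutant and its parent (OD600 0.0002, 10 mM MgCl₂) into separate dividing and full-sized leaves, taking both ages from the same plants. Verify equal starting titers. Sample at 48 hours, with eight four-disc pools per combination in each of three experiments.

Calculate D = young mean log₁₀ CFU/cm² minus mature mean, with an interval for each strain, and test the age × strain interaction. If only the mutant's D is positive, retain separate basal resistance parameters and refit using its titers. Keep wild-type titers for predicting wild-type infection.

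**Confirmation:** Not every laboratory sees this pattern. Check whether your mature leaves induce PR1 more strongly 24 hours after a 50 µM benzothiadiazole spray, relative to water.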